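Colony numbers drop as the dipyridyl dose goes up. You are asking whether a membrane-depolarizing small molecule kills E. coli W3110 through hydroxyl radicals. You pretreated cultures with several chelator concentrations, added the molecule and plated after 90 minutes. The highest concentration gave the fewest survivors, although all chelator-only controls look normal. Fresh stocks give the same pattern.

The likely cause is an interaction between the two agents. A dose of dipyridyl that healthy cells tolerate can intensify the radical signal, DNA breakage and killing produced by a membrane-active molecule. You therefore cannot assume that you removed radicals, or conclude that they are irrelevant. How often this occurs is unknown, and other laboratories see protection with other compounds.

To diagnose your case, measure the signal in cells receiving both agents. Prepare molecule and vehicle tubes at 0, 250 and 500 µM dipyridyl from three or more independent cultures. Plate each, and read hydroxyphenyl fluorescein by flow cytometry against matching no-dye samples. Express killing as log10(vehicle count / treated count) within each dose.

If the signal stays high or climbs, report the chelator test as inconclusive. If it reaches baseline while cells still die, radicals are probably not required. If signal and killing decline together, radicals may contribute.

Because the probe is imperfectly specific, always repeat both measurements anaerobically without dipyridyl, using anaerobically grown starters and purged medium. Verify that an obligate aerobe fails to grow. Killing that matches the aerobic level does not require reactive oxygen.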